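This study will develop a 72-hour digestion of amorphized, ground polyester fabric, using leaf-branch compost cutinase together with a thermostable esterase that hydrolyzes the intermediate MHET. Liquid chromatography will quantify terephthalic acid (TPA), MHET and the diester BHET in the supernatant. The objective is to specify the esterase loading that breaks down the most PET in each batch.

The primary endpoint will be conversion at 72 hours, compared with cutinase alone at 72 hours. Conversion is defined as 192.2 g/mol multiplied by the combined moles of TPA, MHET and BHET, divided by the initial grams of PET. TPA's molar fraction of those products will be a secondary endpoint.

Neither purity nor an early reading will determine the loading. With FAST-PETase on dilute PET powder, free KL-MHETase yields purer TPA but less conversion after one day, and an intermediate dose takes the lead by the end of the second. Findings vary among laboratories, and our enzymes and material differ, so the design tests for that behavior here. Cutinase loading will be constant across three triplicate arms, with esterase absent or present at esterase-to-cutinase molar ratios of 1:3 and 1:1. Each arm will be sampled at 24 and 72 hours.

If the mixtures never fall behind, esterase will be dosed as usual within that range. If they lag and then overtake, the 72-hour leader will be specified. If they remain behind, a lower loading will be tested first.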